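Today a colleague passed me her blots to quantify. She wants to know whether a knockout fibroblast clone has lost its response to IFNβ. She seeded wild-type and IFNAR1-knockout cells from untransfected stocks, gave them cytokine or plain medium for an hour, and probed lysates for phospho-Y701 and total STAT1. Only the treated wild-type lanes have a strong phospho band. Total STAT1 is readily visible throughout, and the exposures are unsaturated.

A phospho-Y701 band shows that a kinase has acted on STAT1, which need not always mean that the interferon receptor fired. The distinction matters when STAT1 is transiently overexpressed. In some systems the surplus protein is phosphorylated even without IFNAR1, making induction look small and defective cells look responsive.

Her cells were never transfected, though. I am looking at their own STAT1 at its natural abundance, so that source of background is absent. There is no plasmid to titrate and no reason to request vector controls. The ordinary reading applies.

I will subtract local blot background, divide each phospho signal by total STAT1 from the same sample, and compare cytokine with medium within each genotype. Where the resting band is undetectable, I will report the normalized intensities, since dividing by noise would give a meaningless fold change. Visible total STAT1 in the clone tells me that the protein was there to be phosphorylated.

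I will tell her that wild-type cells respond and that the clone has no detectable STAT1 response to IFNβ under these conditions.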